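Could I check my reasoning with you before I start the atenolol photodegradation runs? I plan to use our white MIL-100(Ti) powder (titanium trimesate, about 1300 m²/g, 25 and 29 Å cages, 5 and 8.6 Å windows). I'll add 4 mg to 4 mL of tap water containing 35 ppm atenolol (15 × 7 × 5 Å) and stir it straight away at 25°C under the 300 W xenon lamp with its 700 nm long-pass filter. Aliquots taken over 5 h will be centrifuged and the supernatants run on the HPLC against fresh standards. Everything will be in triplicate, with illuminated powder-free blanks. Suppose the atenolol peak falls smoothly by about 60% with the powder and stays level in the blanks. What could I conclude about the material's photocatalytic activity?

Start with the light reaching your powder. A 700 nm long-pass filter passes photons below about 1.8 eV, whereas a white titanium carboxylate absorbs mainly in the UV and needs roughly 3 eV or more. Unless the filter leaks substantially or is really a short-pass, there is essentially nothing to excite the framework. The transmitted infrared can warm the water, but it won't drive ordinary photocatalysis.

Now follow the atenolol. Each vial starts with 140 µg, so a 60% fall means 84 µg lost, or 21 mg per gram of powder. That is a modest load for 1300 m²/g, covering only a few percent of the surface. The molecule's 7 × 5 Å cross-section lets it pass end-on through the 8.6 Å windows, and its protonated amine and amide can bind inside. Because you illuminate immediately, this uptake happens during the run, and slow diffusion into the cages can give a smooth curve resembling degradation. Centrifugation then puts the bound drug in the pellet, so the HPLC counts it as missing. The level blanks exclude direct photolysis and loss to the vial, but cannot reveal uptake by powder they don't contain.

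You could therefore conclude only that the powder removes atenolol from solution. Adsorption is much the likeliest explanation, and I would expect nearly the same fall in the dark at the same temperature. Before starting, check the filter and the powder's diffuse reflectance spectrum, and choose light it absorbs, probably including UV. Equilibrate in the dark until the concentration levels off, then run illuminated and dark suspensions side by side, repeating the blanks under the new light. Extract the pellets, checking recovery on dark-loaded powder, and look for products by LC-MS. A light-dependent loss of total atenolol, dissolved plus bound, accompanied by products would support photocatalysis.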